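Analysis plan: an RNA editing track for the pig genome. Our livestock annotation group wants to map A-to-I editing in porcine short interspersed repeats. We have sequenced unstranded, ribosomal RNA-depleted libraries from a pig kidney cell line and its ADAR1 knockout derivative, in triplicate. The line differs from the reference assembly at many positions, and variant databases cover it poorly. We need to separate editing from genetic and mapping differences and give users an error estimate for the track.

**Design.** False calls will be judged against an ADAR1/ADAR2 double knockout, which we will derive and sequence with matched cultures of both existing lines. Variants persist after ADAR1 loss, but so does editing by ADAR2. In human cells, that enzyme can support almost half of repeat cluster editing, largely in the intronic RNA that our libraries capture. Persistence in the existing knockout therefore cannot identify an error.

**Discovery.** We will pool wild-type replicates, join regions sharing a mismatch type within 100 nucleotides, and initially demand five sites. Both A-to-G and T-to-C count because the libraries are unstranded. C-to-T and G-to-A will pass through the same pipeline, and filters will be tuned until they form a few percent of retained clusters. Solitary sites need their own evaluation.

**Classification.** Within these fixed intervals, we will calculate E = G/(A+G) over reference adenosines for every genotype, using complementary bases for T-to-C clusters. Thinly covered intervals are unevaluable. An interval is accepted when 1 − E(double)/E(wild type) reaches 0.85, regardless of the single knockout. It is false when the double knockout leaves it essentially unchanged, and ambiguous otherwise. We will publish the fraction in each class.

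**Enzyme dependence.** Accepted intervals will carry the value [E(wild type) − E(single)]/[E(wild type) − E(double)], with separate summaries for introns and untranslated regions. This is the ADAR1-dependent share. The remainder describes ADAR2 working alone and may differ from its normal contribution.

**Verification.** The evidence on residual editing is inconsistent and may not transfer to pig. The analyst will therefore repeat discovery in each knockout, avoiding the selection built into the accepted set. Editing-type clusters should fall to control levels in the double knockout. Their excess in the single knockout gives our own residual.

**Contingency.** If the new line cannot be made, reproducibly reduced calls will be marked ADAR1-dependent. Persistent calls without a variant or alignment explanation will stay unresolved, and precision will be bounded by counting them both ways.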